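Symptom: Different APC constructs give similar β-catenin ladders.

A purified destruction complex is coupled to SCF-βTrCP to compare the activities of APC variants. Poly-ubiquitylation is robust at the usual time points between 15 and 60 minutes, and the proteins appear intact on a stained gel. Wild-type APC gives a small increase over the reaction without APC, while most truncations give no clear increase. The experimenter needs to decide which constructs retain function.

Partially inhibit GSK3 in every reaction being compared, starting with 5 µM CHIR-99021, 5 mM ATP and a 30-minute incubation. Unrestrained kinases on AXIN1 send much of the substrate for ubiquitylation without help, masking differences between constructs. This dose leaves the reaction running and makes it more dependent on APC, so wild type should stand about sixfold above baseline, with partly active variants in between.

Evidence for the exact dose is slim. Titrate with and without wild-type APC, and select the greatest fold difference that leaves a quantifiable baseline and unused substrate.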